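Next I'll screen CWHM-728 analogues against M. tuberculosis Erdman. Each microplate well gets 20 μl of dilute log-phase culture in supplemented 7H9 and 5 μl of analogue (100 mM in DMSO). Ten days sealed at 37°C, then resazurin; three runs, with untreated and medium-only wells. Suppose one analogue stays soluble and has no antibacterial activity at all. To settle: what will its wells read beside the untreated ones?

I picture a bacillus as the addition arrives. Five microlitres of DMSO joins 20 µl of culture, leaving it in 20% solvent with 20 mM analogue. Within minutes it faces osmotic stress and disturbed membranes. The sealed well gives the solvent nowhere to diffuse, so this continues for ten days.

Could it tolerate that? M. tuberculosis generally grows in about 1% DMSO, but inhibition sets in at a few percent. At 20%, I expect the dilute inoculum to stop growing and possibly die, leaving far too little metabolism to reduce resazurin. The untreated cells meanwhile multiply normally, and neither planned control reveals the solvent's effect.

So the inactive analogue's wells will stay blue, with fluorescence near the medium-only background, while untreated wells turn pink. It will look like a complete inhibitor in all three runs.

I would dilute the stocks in medium so that final DMSO is at most 1%, and add solvent-matched controls. For example, a 1:200 dilution of stock, added as the same 5 µl, gives 100 µM analogue and 0.1% DMSO. The inactive analogue should then read like the untreated wells.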